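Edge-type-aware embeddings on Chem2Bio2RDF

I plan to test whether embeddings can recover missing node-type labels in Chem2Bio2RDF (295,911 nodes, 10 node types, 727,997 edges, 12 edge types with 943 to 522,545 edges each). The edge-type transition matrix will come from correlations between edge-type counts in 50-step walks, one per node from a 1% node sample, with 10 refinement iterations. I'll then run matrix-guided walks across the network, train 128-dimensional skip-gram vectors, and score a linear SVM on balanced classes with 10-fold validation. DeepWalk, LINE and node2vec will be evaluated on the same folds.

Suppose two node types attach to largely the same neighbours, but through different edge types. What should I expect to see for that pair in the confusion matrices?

Consider a walker leaving either type of node and arriving at a shared neighbour. In DeepWalk or node2vec, its next step ignores the type of edge just crossed, so both node types acquire similar contexts. LINE likewise sees largely the same neighbours. A matrix-guided walker remembers the incoming edge type and chooses its next edge accordingly, so the two contexts diverge from the second step onward.

One concern is that the 1% sample misrepresents rare edge types. About 2,960 walks of 50 steps give roughly 148,000 traversals per iteration. The rarest type makes up 0.13% of edges, suggesting roughly 190 traversals, although clustering and starting position will alter this. Its correlations will be noisy, but erasing the benefit would require errors comparable to the differences between the relevant matrix rows. That is unlikely for most types, given thousands of walks.

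Another concern is that skip-gram receives only node identities, so edge information survives only through changed visits. Nearly identical matrix rows would leave the pair unresolved. However, each edge type correlates most strongly with itself, favouring continuation along that type and hence visits to nodes of the same class. A context window spanning at least two steps captures this.

The pair should therefore show substantial mutual misclassification under DeepWalk, LINE and node2vec, with smaller off-diagonal counts and better recall under the edge-aware method. Some confusion should remain because immediate neighbours are shared, particularly if the two edge types have similar transition profiles.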